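A bacteriologist naturally assumes that a culture's proteins reflect the flask it is growing in. After only one or two doublings, however, much of its substance dates from the overnight starter. Untreated controls may inherit enough of a protein to hide its induction in treated cells.

A cancer biologist likewise expects full serum in soft agar to support colonies. Yet several earlier days in low serum can leave a cell line almost unable to form them, for unknown reasons. Both tests seem to depend on the culture that preceded them.

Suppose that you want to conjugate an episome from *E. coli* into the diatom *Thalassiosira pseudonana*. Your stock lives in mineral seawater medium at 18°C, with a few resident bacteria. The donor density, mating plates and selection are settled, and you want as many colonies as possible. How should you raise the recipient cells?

Here too, the test is fixed while the preparation is open, and cells keep the state that their preparation gave them.

| Case | Earlier condition | Later measurement |
|---|---|---|
| Bacteria | Overnight growth | Protein level |
| Cancer cells | Serum supply | Agar colonies |
| Diatoms | Growth medium | Exconjugants |

Choosing mineral medium by habit could therefore cost colonies. The table shows a shared pattern, though, and cannot tell you which medium is best.

That lead comes from another diatom. Growing *Phaeodactylum tricornutum* for four days on ½×L1 agar with 5% LB roughly doubles both the harvest and the exconjugants from equal cell numbers, even with a low bacterial load. In your species, this benefit is only a suspicion. Split one stock between its usual growth medium and the same medium with 5% LB. After four days, count the harvests and inspect them for bacterial overgrowth. Mate equal numbers with one donor batch, and adopt LB if it improves the yield while bacteria stay sparse.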